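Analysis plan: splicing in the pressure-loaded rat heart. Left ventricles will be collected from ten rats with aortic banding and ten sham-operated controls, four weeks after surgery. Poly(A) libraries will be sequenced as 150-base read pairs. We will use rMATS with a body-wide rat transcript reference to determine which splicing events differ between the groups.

Reference isoforms absent from ventricle give rMATS additional event templates, which can add both genuine and nonexistent events, even at stringent P values. We will therefore analyze identical alignments with the full reference and with isoforms supported in either group, flagging full-reference-only calls by coordinates. Any event will be accepted, flagged or otherwise, only when both paths have split reads at every defining junction, with groups pooled. Each annotation's unsupported share of significant calls will be reported. Because this criterion is unvalidated, principal findings will undergo RT-PCR.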